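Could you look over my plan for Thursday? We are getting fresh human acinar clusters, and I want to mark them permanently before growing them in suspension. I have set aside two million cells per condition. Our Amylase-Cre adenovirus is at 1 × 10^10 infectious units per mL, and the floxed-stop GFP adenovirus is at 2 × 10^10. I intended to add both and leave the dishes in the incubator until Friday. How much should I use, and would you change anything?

The change that matters most is to spend Thursday night at 4°C. In the incubator, acinar cells quickly start shutting off amylase, and your Cre depends on that promoter. Refrigerated cells stay acinar and can still be transduced, so the promoter is available when they warm up.

On Thursday, rinse the intact clusters twice in PBS, allowing five minutes for settling. Take them up in cold, serum-free Advanced RPMI with antibiotics. For a multiplicity of 100 each, add 20 µL of Cre stock and 10 µL of reporter stock per condition. Refrigerate for the whole night, since a brief cold exposure may do worse than a brief warm one.

On Friday, wash out the virus and transfer to non-adherent dishes at 37°C in medium with 5% fetal bovine serum. Feed on alternate days, and count GFP-positive cells per nucleus on Wednesday.

Labelling can approach 30% with direct plating, but the evidence is limited and suspension may differ. Keep your original plan as one condition to check, and add a reporter-only dish to reveal leakiness.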